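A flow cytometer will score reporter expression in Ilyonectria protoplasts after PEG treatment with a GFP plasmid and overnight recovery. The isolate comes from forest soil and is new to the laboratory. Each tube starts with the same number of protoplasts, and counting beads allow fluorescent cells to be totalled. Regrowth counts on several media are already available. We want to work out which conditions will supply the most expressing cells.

Most people would first use the sugar that gives the best regrowth. However, expected positives equal N × s × d, where N is input protoplasts, s is the surviving fraction, and d is the fraction of survivors expressing DNA. Regrowth says nothing about d, so its favourite sugar can give a product near zero.

Therefore, measure the product directly. Cross mannitol, sorbitol and sucrose (200 g/L in buffer and PEG solution) with 20%, 40% and 60% PEG4000 in triplicate, keeping DNA and recovery identical. Sparse colony-based evidence favours mannitol with 40% PEG, so include it despite its near saturation.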